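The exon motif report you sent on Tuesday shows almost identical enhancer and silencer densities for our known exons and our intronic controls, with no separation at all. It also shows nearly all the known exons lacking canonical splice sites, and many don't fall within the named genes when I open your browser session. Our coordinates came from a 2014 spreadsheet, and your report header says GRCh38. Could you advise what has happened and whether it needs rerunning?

Yes, it needs rerunning, and please set Tuesday's report aside. Most likely your coordinates are on GRCh37 (hg19), still the usual assembly in 2014, and I extracted sequence at those positions from GRCh38. That would sample mostly unrelated DNA, explaining the missing splice sites, the wrong genes and the identical densities. I should have checked the splice sites before sending it.

To confirm, I'll extract about 20 known exons from hg19. Nearly all internal exons should lie in the named gene, with AG just before and GT just after. If not, I'll try hg18. An off-by-one or strand error could spoil the splice sites, but wouldn't move exons out of their genes.

For the rerun, I'll:

- Convert both exons and controls to GRCh38 with liftOver, listing any that fail or change length.
- Check strand and whether starts count from zero or one, requiring about 98% or more canonical splice sites before scoring.
- Confirm against GENCODE that the controls are still intronic, then regenerate the densities and browser session.

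Please send the original spreadsheet and any record of its source, including transcript or exon IDs, which would let me recover entries that won't convert. Look out for gene names that Excel has turned into dates. The present result says nothing about whether your exons differ from the controls.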